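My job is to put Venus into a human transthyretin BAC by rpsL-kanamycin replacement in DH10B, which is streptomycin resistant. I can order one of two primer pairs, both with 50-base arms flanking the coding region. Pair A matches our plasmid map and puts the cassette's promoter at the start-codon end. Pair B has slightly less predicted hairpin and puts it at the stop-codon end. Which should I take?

The usual worry is whether the host allows counterselection, but DH10B has the streptomycin resistance that it requires.

What really separates these pairs is the direction of a piece I intend to throw away. A self-contained marker should be expressed either way round, but being expressed doesn't guarantee that the DNA carrying it can be maintained. An intermediate that won't propagate stops the whole route.

Pair A points the cassette along transthyretin, and at this locus that arrangement yields no stable intermediate. Pair B points it against the gene, which does yield correct clones. Transcription running out into neighbouring DNA is one possible reason, but the cause is unknown. With A, I would be counting on ordinary recombineering efficiency and could get nothing.

I'll take B. At an untested locus I'd want both, but here I have a precedent to follow. I'll screen colonies by PCR across both junctions, check positives by digestion and pulsed-field electrophoresis, and retransform into a fresh host to shed unmodified BAC. Once a clone keeps its digest and streptomycin sensitivity after regrowth, I'll exchange the reversed cassette for Venus, with Venus facing in the gene's direction.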